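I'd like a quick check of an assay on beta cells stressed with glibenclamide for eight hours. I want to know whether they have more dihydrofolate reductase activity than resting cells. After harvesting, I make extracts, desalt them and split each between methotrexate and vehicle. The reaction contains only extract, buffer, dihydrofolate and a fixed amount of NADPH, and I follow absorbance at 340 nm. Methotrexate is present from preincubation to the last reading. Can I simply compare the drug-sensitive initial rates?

Yes, that comparison answers your question, and methotrexate can stay in throughout. Its timing matters when living beta cells receive it during hours of stress. There it may inhibit NAD kinase and keep the NADP+ pool from growing, concealing a folate contribution to recovery from oxidation. Such experiments need the drug confined to the last hour.

Your cells finish adapting before they meet methotrexate. The desalted extracts also receive a fixed supply of NADPH, with no added ATP or NAD+ for the kinase to use, so pool expansion plays no part.

Proceed with the standard assay. Preincubate paired samples equally, start with dihydrofolate and take the early linear slope. Subtract the rate of absorbance loss with methotrexate from the rate with vehicle. Divide by 12.3 per mM per cm, the usual combined coefficient for this reaction, and by path length, then normalise to protein. Confirm that rate scales with the amount of extract, and compare independent cultures.

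Report the result as enzyme activity in extracts, since it does not measure NADPH supply in intact cells.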